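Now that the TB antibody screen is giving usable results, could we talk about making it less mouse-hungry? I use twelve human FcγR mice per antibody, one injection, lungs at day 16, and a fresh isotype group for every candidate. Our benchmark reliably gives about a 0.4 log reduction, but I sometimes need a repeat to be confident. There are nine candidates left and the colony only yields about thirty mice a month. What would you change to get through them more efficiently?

I'd share one isotype group across several candidates and treat the first pass as a ranking exercise. Each month, run three candidates at six mice each, eight isotype controls and four benchmark mice. That covers all nine in three months, provided they share an isotype. Randomize within sex and age, and mix treatments within cages.

Set the rule beforehand, for example advancing anything with at least a 0.2 log reduction. If your SD is about 0.25 logs, that keeps over 90% of antibodies as good as your benchmark and passes about 7% of inactive ones. Check this against your historical SD. Then confirm the best two in a fourth month with ten per arm, which replaces your ad hoc repeats. Use past controls to spot drift, but keep concurrent ones, because the inoculum varies between runs.

Reducing noise also saves mice, since cutting the SD by 30% halves the number needed. Plate whole lungs, keep ages tight, and analyze log CFU with run and sex in the model.

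Day 16 may also be early. Lung counts in human FcγR mice can lag wild-type at two weeks and catch up by four, which may limit the protection you see. Consider day 21 with a second injection on day 10, still ahead of anti-human antibodies at four to five weeks. A bigger effect isn't guaranteed, so test your benchmark against isotype on that schedule before switching.

If you expect only one or two hits, pools of three at full dose each could be quicker, though antibodies can mask one another. Wild-type mice make a reasonable prescreen only for mechanisms that don't depend on human Fc receptors. Either way, check each batch for binding, aggregation and endotoxin before spending mice on it.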